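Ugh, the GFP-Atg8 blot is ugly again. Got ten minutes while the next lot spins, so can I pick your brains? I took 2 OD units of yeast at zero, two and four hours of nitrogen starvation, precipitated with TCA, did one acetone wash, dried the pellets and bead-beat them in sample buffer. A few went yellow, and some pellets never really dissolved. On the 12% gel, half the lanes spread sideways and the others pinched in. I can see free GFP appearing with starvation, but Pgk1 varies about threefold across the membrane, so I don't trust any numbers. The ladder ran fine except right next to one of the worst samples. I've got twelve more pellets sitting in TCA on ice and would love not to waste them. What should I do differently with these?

Leftover TCA and overdried pellets are the likely culprits, giving distorted lanes and uneven extraction.

1. Spin cold, remove the TCA, respin and remove the last drops.
2. Wash twice with 1 ml ice-cold acetone, fully dispersing each pellet. A sonicating bath helps.
3. Air-dry briefly, just until the acetone has gone.
4. Add 100 µl sample buffer. If it turns yellow, add 1 M Tris base, 1 µl at a time, until blue.
5. Bead-beat, heat at 95°C for five minutes, and repeat the beating if clumps remain.
6. Spin and load 10 µl supernatant, filling empty lanes with sample buffer.

Check transfer with Ponceau, then quantify free GFP divided by the sum of free GFP and GFP-Atg8, which largely cancels loading differences. Tris and reheating may rescue your old samples too.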